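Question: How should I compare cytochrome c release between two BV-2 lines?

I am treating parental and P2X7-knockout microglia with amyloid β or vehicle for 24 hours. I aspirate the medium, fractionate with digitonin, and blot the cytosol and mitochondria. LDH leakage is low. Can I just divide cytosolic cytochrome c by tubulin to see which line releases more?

Best answer: That could rank them backwards. Limited evidence suggests that microglia export released cytochrome c in microvesicles, with P2X7-dependent loading, so parental cytosol may understate release most.

Instead, divide mitochondrial cytochrome c by VDAC, provided treatment leaves VDAC unchanged, to get m. Calculate L = 100 × (1 − m_treated/m_vehicle) within each line, then compare those losses.

Keep the medium too, because low LDH doesn't exclude export. Clear cells at 800 × g, pellet vesicles at 10,000 × g, and blot them to check whether cytosolic and vesicular gains explain the loss.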